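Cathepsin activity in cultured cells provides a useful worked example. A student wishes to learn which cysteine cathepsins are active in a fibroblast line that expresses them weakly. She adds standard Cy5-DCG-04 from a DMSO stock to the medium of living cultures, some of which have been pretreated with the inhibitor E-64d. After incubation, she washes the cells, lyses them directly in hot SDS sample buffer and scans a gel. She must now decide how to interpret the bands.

The ethyl ester in this probe can cause heavy background when scarce proteases are labelled in detergent extracts, and prior hydrolysis to the free acid can help there. In this experiment, however, labelling takes place in living cells, and lysis stops the reaction. The ester aids entry, and cellular esterases then remove it, so it is the preferred form. The student is right to use the stock as supplied. She should compare lanes with equal protein loads and attribute to active cysteine proteases only those bands that E-64d suppresses.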